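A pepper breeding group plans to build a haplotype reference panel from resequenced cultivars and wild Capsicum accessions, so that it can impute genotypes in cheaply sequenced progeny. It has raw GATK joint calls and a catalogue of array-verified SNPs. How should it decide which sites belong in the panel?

A hastily built panel would treat "verified on an array" as meaning "well called in these reads". Arrays measure probe hybridisation, whereas sequencing annotations arise from read sampling and alignment. A real SNP can therefore have poor annotations. Variant quality score recalibration learns from those annotations, which motivates choosing its examples by their quality in your own calls.

So remove markers with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use the remainder for training and truth with a 95% prior, which converts to −10 log10(1 − 0.95) ≈ 13. Every candidate needs a score, so apply the model to the raw calls, taking the 99.9% tranche.

In a region of the tomato genome, this brings linkage disequilibrium (LD) decay among disputed SNPs closer to a hard-filtered benchmark. Pepper needs its own test. Repeat with all markers at identical settings, and compare LD for added and shared SNPs of similar frequency and missingness. Admit abundant, equally sound additions once a few wild ones validate. Otherwise, phase the cleaned set.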